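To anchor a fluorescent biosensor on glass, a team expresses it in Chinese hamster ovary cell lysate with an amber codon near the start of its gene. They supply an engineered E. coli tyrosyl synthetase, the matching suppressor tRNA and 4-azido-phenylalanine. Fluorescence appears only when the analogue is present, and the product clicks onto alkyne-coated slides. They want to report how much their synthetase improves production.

Question 1. Have they shown that their synthetase is working?

No. Both observations would also follow if a hamster enzyme charged the tRNA with the azide. Such charging apparently occurs in tobacco BY-2 lysate, although the evidence is slight and does not establish it in mammalian extracts. Click chemistry reveals what was incorporated without revealing which enzyme was responsible.

Question 2. What should they measure?

Above all, they should leave out the synthetase while keeping everything else, and compare that signal, H, with the complete signal, C. They also need a biosensor without the amber codon, R, and a template-free blank to subtract from every reading. The improvement is (C − H)/R, and it counts only if it stays positive on repetition. Because both routes share tRNA and ribosomes, it is not the proportion of product their enzyme charged.

Question 3. How should they interpret H?

If H is at background, their original interpretation holds under these conditions. If H matches C, their enzyme could be dead or masked. If both are nearly R, they should decrease analogue or tRNA and test several enzyme doses, including none.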